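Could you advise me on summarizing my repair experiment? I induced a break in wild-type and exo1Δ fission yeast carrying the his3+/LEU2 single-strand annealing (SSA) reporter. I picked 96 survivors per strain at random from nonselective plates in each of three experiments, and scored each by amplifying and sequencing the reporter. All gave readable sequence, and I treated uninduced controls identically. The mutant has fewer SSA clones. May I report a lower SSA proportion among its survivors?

Yes, divide SSA clones by all clones scored, correct for uninduced background, and compare the strains across your three experiments with confidence intervals.

An apparent SSA deficit needs checking when it rests on growth without leucine, because some colonies with a properly restored gene can fail that test and be mistaken for end joining. Your calls came from sequence, and you picked without selection, so such clones are already counted correctly. There is nothing to reassign. Present the proportions as planned, stating that they describe surviving cells.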